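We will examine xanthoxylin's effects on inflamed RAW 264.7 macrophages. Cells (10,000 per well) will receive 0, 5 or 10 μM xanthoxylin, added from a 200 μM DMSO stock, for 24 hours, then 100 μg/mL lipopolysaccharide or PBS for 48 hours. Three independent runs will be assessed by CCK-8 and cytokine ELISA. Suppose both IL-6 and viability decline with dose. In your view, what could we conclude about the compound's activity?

The stock concentration is the deciding detail. Reaching 5 and 10 μM from a 200 μM stock takes 1:40 and 1:20 dilutions, so the wells will contain 2.5% and 5% DMSO. Macrophage experiments usually keep DMSO near 0.1%, and seldom above 0.5%. At 2.5% for a day or more, it can suppress growth and inflammatory cytokine production, and at 5% substantial toxicity is expected, especially if it remains for the full 72 hours.

No matched vehicle is described, so solvent rises in step with xanthoxylin and could by itself produce both trends. The PBS wells control for lipopolysaccharide but cannot separate compound from solvent, and three runs will simply reproduce the confounding. In addition, fewer living cells secrete less IL-6, so a fall in IL-6 alongside viability need not reflect any specific anti-inflammatory action.

Prepare a stock of at least 10 mM, which gives 0.1% DMSO at the top dose, and bring every well, including the zero dose, to the same solvent concentration. Then look for reduced IL-6 at doses that preserve viability. Check the lipopolysaccharide units too, since 100 μg/mL is roughly 100 to 1,000 times the usual stimulating dose.

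As designed, the experiment would not show that xanthoxylin is either anti-inflammatory or cytotoxic. DMSO alone could readily account for both declines.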